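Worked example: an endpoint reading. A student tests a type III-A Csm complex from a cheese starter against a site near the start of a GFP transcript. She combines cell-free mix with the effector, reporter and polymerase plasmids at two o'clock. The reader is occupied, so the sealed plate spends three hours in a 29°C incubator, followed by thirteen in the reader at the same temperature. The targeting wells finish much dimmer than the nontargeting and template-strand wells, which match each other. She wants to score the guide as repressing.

A three-hour wait deserves attention when the effector spends it being expressed without the reporter. That kind of head start strengthens repression by type I-E Cascade, but it can erase repression by an active Csm complex, for reasons still unknown.

Here, however, every plasmid entered the mix at two o'clock. Effector and reporter were expressed together, and only the observation began late. The student has lost the early part of her curves, but her 16-hour endpoint can be analyzed in the ordinary way.

Using mix alone as the blank, she calculates relative expression as (targeting − blank)/(nontargeting − blank). She does the same for the template-strand guide, which should give a value near one. Once she has three independent experiments, she compares conditions with Welch's t-test. If the reduction holds, she should score the guide as repressing, just as she intended. That conclusion applies to the extract. It neither separates RNA cleavage from Cas10 DNA cleavage nor establishes activity in the starter bacterium.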